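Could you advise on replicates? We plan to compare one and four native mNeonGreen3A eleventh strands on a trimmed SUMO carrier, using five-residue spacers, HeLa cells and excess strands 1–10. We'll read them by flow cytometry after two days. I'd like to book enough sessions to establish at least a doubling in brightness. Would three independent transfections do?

Before you book, look at the effect size. It assumes that hydrophobic units strung together will each remain available, yet concentrating such material often makes less of it usable. Some plant extracts damage cell membranes at low doses but seem harmless at high ones, possibly because the active constituents precipitate.

Your array raises the local dose of strand. Four native copies yield only about 1.3 times the single-copy signal, probably because they bind one another. More replicates would merely measure that shortfall more precisely.

Spend the first session on a redesign screen. Cut every repeat back to residues 1–13, dropping the final aspartate and both methionines. Build versions ending in one or two aspartates, with either phenylalanine or tyrosine at position 12. Test them as four-copy arrays beside the native one, since single tags can conceal the defect. Normalise to a reference on the same transcript, and include intact protein so that a weak single tag can't flatter the gain. Then calculate replicates from the winner's gain and variability, expecting a little over twofold.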